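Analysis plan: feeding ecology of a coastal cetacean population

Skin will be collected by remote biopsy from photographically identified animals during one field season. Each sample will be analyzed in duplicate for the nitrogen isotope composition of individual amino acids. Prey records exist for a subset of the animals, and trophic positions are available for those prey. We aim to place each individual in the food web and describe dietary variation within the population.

The conventional calculation uses glutamic acid minus phenylalanine, but it assumes more enrichment per step than whales tend to show and can underestimate trophic position (TP) by roughly two levels. After excluding peaks too small to replicate, we will therefore calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine δ15N.

Validation will determine whether we use these estimates. The equation is plausible for Norwegian killer whale skin, but it lacks support from feeding trials, performs unevenly across laboratories and can misorder species. For animals with prey records, we will compare skin estimates with one plus the diet-weighted mean prey TP. A large mismatch will rule the equation out.

Because absolute values are uncertain by about 1.5 levels near TP 4, comparisons will stay within this population and tissue.

Modest dietary differences will be examined by complete-linkage clustering of Euclidean distances among untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values. Animals of known diet will identify the groups. Threonine will not serve as a backup, since it is unreliable in skin.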